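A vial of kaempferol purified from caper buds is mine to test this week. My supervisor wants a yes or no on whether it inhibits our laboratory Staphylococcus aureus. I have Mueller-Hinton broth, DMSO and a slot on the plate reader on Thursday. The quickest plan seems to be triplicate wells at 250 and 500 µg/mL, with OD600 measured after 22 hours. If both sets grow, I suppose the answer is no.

On reflection, those doses can't support a no. Kaempferol's inhibition of S. aureus in broth weakens at just two to four times its minimum inhibitory concentration, so I could be testing entirely above where it works. Labs don't all get the same result, which means checking our own strain. I'll lay out 8, 16, 32, 64, 128, 256 and 512 µg/mL, with matching bacteria-free kaempferol blanks to subtract. On Thursday I'll go through every well, note which doses prevent growth, and write "inactive over 8–512 µg/mL" only if none does.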